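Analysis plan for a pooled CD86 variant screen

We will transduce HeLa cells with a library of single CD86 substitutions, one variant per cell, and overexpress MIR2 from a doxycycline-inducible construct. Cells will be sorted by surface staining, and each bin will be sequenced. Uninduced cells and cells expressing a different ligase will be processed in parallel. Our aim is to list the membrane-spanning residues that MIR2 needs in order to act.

The natural first analysis is to rank variants by enrichment in the bright bin, keep those with normal expression and a normal response to the other ligase, and call their positions required. That would overstate the result. Even conservative changes can pass these filters, although MIR2 downregulates CD86 with an all-valine segment as well as it does wild type. We will therefore decide requirements by replacing the whole segment.

1. The library will extend five residues outside the membrane and three inside, since MIR2 depends on extracellular D244. Clustering on one helical face will count only as a clue.

2. We will separately replace the 19 residues between W248 and W268 with valines, preserving both flanks. A stop at W270 will provide an anchored, resistant control lacking the ubiquitin-accepting tail.

3. These constructs, wild type and one resistant hit will be grown for two days with or without 500 ng/ml doxycycline, then stained for flow cytometry.

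4. Susceptibility will be 1 − (log P − log B)/(log M − log B), using geometric mean fluorescence with ligase (P), without ligase (M) and in untransduced cells (B).

5. If polyvaline stays susceptible, as expected, no residue it changes will be called required. If it reaches the surface but resists, we will confirm that the other ligase acts on it and restore candidate residues. Small rescues will count, since one important residue may return only about a sixth of wild-type downregulation. If it expresses poorly, we will change scaffold without interpreting it.

6. Hits at native valines will be handled separately, because the replacement leaves them intact and they could be real contacts. Polyleucine is untried for this purpose but will be our first choice.

For every position lacking a replacement test, the report will state only which substitutions impair downregulation.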